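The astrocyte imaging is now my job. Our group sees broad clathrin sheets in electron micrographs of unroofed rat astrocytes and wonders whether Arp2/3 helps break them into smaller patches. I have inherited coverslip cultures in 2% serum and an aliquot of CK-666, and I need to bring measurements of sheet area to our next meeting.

Although 2% sounds low, it still lets plenty of branched actin survive CK-666, so I could miss a real effect. I will use 0.1% serum for roughly 18 hours and keep it there during 4 hours of 200 µM drug. My DMSO cells must starve equally, since that alone can broaden the sheets. The evidence behind this recipe is qualitative, so before tracing areas I will score how often sheets touch branched networks in each group's micrographs. Those networks should become scarce only with the drug. If they stay common, similar areas will not rule out Arp2/3.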